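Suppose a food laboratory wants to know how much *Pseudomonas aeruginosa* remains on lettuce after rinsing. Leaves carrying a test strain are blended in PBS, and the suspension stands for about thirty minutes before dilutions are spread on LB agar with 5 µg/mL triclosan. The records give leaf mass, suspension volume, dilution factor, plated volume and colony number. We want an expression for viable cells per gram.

With N viable cells per gram, mass m, suspension volume V, dilution factor D and plated volume v, expected colonies are C = rNmv/(VD), where r is the fraction forming colonies. Thus N = CDV/(rmv).

Ordinary counting assumes r = 1. However, PBS exposure followed by LB-triclosan can lower r substantially without killing cells beforehand. Because r varies with strain and apparently density, no constant can replace it. Bring it toward one by plating on triclosan-free Vogel–Bonner minimal agar, or processing entirely in LB. Neither is established for lettuce, so check recovery from spiked leaves.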